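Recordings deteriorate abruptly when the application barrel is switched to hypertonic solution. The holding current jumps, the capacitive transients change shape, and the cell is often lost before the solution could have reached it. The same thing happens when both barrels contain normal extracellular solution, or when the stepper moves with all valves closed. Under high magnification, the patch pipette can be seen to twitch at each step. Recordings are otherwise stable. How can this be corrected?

The stepper is mechanically jolting your patch pipette. Since it happens with the valves closed, you need to find how the movement reaches the tip.

Most likely, vibration travels through a shared mounting. Move the stepper onto its own rigid stand, separate from the stage and pipette manipulator, and shorten the arm carrying the barrels. If the controller allows, reduce acceleration or replace the abrupt command with a ramp of 20 to 50 ms. Use the smallest step that moves the solution boundary fully across the cell.

Next, look for direct contact. The barrels may scrape the coverslip or chamber wall, or their tubing may tug on the headstage cable or suction line. Watch the full travel, raise the barrels slightly, and anchor each line separately with a slack loop.

A loose pipette will amplify either problem. Replace worn holder seals, check that they match the glass diameter, tighten the holder and headstage clamp, and minimize overhang.

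You can separate these in a few minutes without a cell. Focus on a pipette tip just above the coverslip and run the stepper with the barrels lifted clear of the chamber. If the twitch disappears, the barrels were touching something or disturbing the bath. If it persists, unclamp the motor and run it while holding it clear of the rig. A tip that now stays still implicates the mount, while continued movement points to tubing or cables. Once you see no motion, confirm with twenty saline-to-saline steps on a cell while monitoring holding current and access.

If the twitch won't go away, park the stepper and switch solutions with valves feeding a single outlet with little dead volume. That is usually fast enough for sucrose applications lasting several seconds.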